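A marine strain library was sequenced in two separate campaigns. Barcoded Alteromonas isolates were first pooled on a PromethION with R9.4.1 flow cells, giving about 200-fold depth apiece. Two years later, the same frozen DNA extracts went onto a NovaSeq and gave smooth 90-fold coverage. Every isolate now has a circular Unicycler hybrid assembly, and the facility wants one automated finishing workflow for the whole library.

The telling detail is the R9.4.1 pore, whose error pattern carries over regardless of instrument or barcoding. A run of identical bases produces a nearly constant current, so its length is easily miscalled. Yet each molecule is long enough to reveal which repeat copy it came from. NovaSeq reads have the opposite strengths, measuring most runs well but confusing repeat copies.

It follows that a nanopore consensus can mend sites beyond the reach of short reads, while mostly creating faults within their reach. The long reads should therefore act first and the short reads last. Configure the workflow to call medaka once, with the matching PromethION basecalling model, and then NextPolish for four iterations.

Per genome, expect tens of errors to become thousands before settling at several. Omitting medaka avoids the spike but strands dozens. Any quality gate must consequently come after NextPolish, or it will reject the better route.

The repeat explanation is an inference, and performance in Alteromonas needs checking. Process a few isolates both ways, and see which version the two read sets support wherever they differ.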